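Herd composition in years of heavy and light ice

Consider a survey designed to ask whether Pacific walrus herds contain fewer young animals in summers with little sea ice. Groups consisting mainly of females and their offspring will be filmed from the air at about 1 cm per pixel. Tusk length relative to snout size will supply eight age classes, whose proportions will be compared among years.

Most analysts would begin by measuring one crisp still per walrus and trusting the errors to cancel. However, an equally good or better frame changes roughly one assignment in three. Changes run in both directions, but animals initially classed as 4–5, 6–9 or 10–15 years more often move up, probably because their tusks were slightly tilted in the first image. If viewing conditions differ among summers, this skew could be mistaken for an effect of ice.

The better procedure is to follow each animal through the video, compare many frames and measure the one showing the tusks most squarely. The extra labour also enlarges the sample, since about half of the animals cannot be aged from a single overhead frame.

Counts should then be combined into 0–2, 3–5 and 6+ years. Some juvenile detail is lost, but frames now agree about nineteen times in twenty. The middle group can still be slightly overstated, so a small surplus there in a year with only stills deserves little weight. Apply the same frame search in every year, and test for an association with ice using the three combined groups.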